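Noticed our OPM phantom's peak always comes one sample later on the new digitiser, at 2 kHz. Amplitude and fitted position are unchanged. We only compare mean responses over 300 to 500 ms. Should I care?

No, not for that analysis. At 2 kHz one sample is 0.5 ms, so you are shifting a 200 ms averaging window by a quarter of a percent of its width. That swaps one sample in about 400, which will have a negligible effect on the mean, and it applies equally to all conditions recorded on the same digitiser.

A constant lag like this most likely comes from a slightly different delay in the new digitiser's anti-aliasing filter, or from the trigger being registered on a different clock edge. The unchanged amplitude and fitted position are just what you'd expect from a simple timing offset.

Note the offset and the changeover date in the lab log and carry on. If you ever pool old and new recordings for a precise latency analysis, move the event markers in the new files one sample later to line them up.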